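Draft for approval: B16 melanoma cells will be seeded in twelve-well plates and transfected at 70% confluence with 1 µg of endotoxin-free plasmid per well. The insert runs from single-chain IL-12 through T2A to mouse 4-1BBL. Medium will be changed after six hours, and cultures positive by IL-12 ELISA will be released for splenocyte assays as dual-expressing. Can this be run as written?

Comments: The insert places a type II membrane protein downstream of a secreted one within a single frame. That layout can selectively deprive the cell surface of the downstream product. The reason is unsettled, but the first protein's targeting signal may leave the ribosome badly placed to insert the second.

With IL-12 ahead of 4-1BBL, expect plentiful cytokine and very few cells bearing ligand. The release test would thus label essentially cytokine-only cultures as dual-expressing. The ligand belongs first, even though its exposed C-terminus then carries the T2A remnant. Please revise as follows.

1. Start full-length 4-1BBL immediately after the Kozak sequence, with its signal anchor intact, no extra signal peptide and no stop codon.
2. Add T2A, then single-chain IL-12 with the p40 signal peptide only, and the final stop.
3. Transfect control wells with the two separate plasmids, totalling 1 µg.
4. At about 48 hours, assay the medium by ELISA and intact cells by flow cytometry.
5. Release the ligand-first cultures only when both secreted IL-12 and surface 4-1BBL are present.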